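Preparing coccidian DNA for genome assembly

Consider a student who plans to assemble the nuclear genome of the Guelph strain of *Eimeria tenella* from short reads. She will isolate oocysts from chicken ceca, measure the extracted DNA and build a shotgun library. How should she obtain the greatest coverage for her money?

She should let the oocysts age. Fresh preparations can be rich in DNA yet poor in parasite reads, and extraction immediately after sporulation can surrender about 90% of the depth attainable at five weeks. Foreign DNA may disappear during storage, or the oocysts may become easier to open. Whether improved cleaning or lysis could replace the delay is unresolved. The working rule is to agitate cleaned oocysts in 2% w/v potassium dichromate at 21 °C for about five weeks, then wash, break, extract and sequence generously.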